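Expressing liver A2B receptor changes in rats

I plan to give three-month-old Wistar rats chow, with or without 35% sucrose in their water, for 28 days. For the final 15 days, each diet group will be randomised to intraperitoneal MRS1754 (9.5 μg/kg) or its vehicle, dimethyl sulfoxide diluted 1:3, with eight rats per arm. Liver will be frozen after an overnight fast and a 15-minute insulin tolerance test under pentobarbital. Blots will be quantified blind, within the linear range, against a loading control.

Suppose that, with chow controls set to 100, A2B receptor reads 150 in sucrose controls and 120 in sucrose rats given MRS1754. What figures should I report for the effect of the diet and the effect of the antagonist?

A normalised blot in the linear range measures relative abundance, so each effect is a ratio between groups that differ in one treatment. Fifteen days of roughly 25–33% dimethyl sulfoxide could affect the liver, but every arm receives it, including both sets of controls. It would have to interact substantially with the diet or drug to distort these comparisons, and nothing here suggests that.

For the diet, report that **sucrose raised A2B receptor by 50%** relative to chow controls (150 versus 100). For the antagonist, report that **MRS1754 lowered it by 20% in sucrose-fed rats**, calculated as (150 − 120)/150. The drop is 30 points on your scale, but calling it 30% would use the wrong denominator.

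You can add that MRS1754 removed 60% of the sucrose-induced rise (30 of 50 points), leaving the receptor 20% above chow controls. Give confidence intervals, and use all four arms in a two-way ANOVA to test whether the drug's effect depends on diet.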